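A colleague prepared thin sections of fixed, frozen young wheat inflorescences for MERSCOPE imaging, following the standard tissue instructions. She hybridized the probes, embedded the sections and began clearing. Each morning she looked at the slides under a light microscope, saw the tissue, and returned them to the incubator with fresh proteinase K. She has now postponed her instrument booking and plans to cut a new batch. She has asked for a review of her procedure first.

The main thing to change is the stopping rule. Waiting for tissue to disappear suits animal samples, but wheat has cell walls that this treatment probably leaves behind. Her daily inspection could fail every slide, including the good ones. She should examine the existing batch for autofluorescence and nuclear staining before discarding anything, since extended digestion has not been shown to be harmful.

For new material, she should work in this order.

1. Mount extra sections to allow for variable attachment, RNA integrity and transcript capture.
2. Ahead of hybridization, capture a baseline autofluorescence image with the 10× objective and DAPI channel, and write down the light settings.
3. Photobleach under 70% ethanol for 3–8 hours. Repeat the image with those settings, and use the upper end of the range for stubborn background.
4. Hybridize and embed, then digest for a single day at 47 °C in clearing buffer containing proteinase K.
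5. Replace this with enzyme-free clearing buffer, and keep the slides at 37 °C for one to four days until the instrument is available. Visible tissue does not call for more enzyme.
6. Reassess autofluorescence on the morning of the run, before staining. If it is still strong, bleach for 3 additional hours.
7. Add DAPI and PolyT and inspect the staining. A digested slide with lowered background and well-defined nuclei is ready to load.

The decoded data provide the final check. With a panel of around 200 genes, rough guides are 100 or so transcripts per filtered cell, blanks at a few tenths of a percent of detections, and a Spearman correlation near two-thirds with matching bulk RNA-seq. These depend on the panel, and familiar markers should also appear where expected.

Support for this schedule is limited, and no numerical background cutoff exists. She should archive her inspection images and learn from her early runs how much glow is acceptable.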